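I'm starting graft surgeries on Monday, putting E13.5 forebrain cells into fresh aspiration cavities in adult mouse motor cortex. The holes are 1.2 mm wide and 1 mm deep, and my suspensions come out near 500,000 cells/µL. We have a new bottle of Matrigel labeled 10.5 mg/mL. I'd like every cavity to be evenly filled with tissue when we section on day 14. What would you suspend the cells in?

Use 5 µL Matrigel per 20 µL medium, kept cold. That 1:4 mix contains 2.1 mg/mL, short of the usual 3-4 for firmness, yet it should set in your packed cavities within half an hour. Resist adding more as insurance, because 1:2 and 1:3 tend to fill unpredictably and leave spaces against the host. At 1:5, expect less tissue but perhaps a better blood supply. Labs don't all agree, so try your bottle at 1:3, 1:4 and 1:5, comparing area, gaps and vessels on day 14.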